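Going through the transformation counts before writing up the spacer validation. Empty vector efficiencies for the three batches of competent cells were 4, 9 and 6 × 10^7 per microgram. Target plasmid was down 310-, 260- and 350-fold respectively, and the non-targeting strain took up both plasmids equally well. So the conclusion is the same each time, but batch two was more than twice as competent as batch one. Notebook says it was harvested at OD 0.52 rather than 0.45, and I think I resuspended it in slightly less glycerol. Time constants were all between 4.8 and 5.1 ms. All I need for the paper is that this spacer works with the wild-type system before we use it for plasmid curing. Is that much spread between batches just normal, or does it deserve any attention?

That spread is normal and needs no attention. A two- to threefold difference between home-made batches of electrocompetent cells is routine, and your time constants show that the pulses were consistent. Resuspending in a smaller volume would put more cells in each aliquot, which could account for some of it, as could the slightly later harvest.

Your result is the ratio of target to empty vector within each batch, so overall competence cancels out. Reductions of 310-, 260- and 350-fold agree very well, and the non-targeting strain taking up both plasmids equally shows that the drop depends on the spacer rather than on a poor plasmid prep.

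For the paper, you could write that the spacer reduced transformation by the target plasmid approximately 300-fold relative to empty vector (range 260 to 350, three independent batches of cells), with no reduction in the non-targeting strain. If you plot it, show the three ratios as individual points on a log axis beside the control. The harvest OD and glycerol differences can stay in the notebook.

The spacer is validated, so go ahead with the curing. A few escapers are usual at this level of interference, so patch the colonies you plan to keep onto the plasmid's antibiotic to confirm that they have lost it.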